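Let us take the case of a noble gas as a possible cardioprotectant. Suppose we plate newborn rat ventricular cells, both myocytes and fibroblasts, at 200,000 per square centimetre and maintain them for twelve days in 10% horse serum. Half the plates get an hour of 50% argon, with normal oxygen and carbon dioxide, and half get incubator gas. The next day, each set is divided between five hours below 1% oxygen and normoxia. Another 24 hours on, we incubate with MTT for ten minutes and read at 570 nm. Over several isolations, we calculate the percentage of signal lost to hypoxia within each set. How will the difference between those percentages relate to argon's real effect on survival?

If this gave a wrong answer with good-looking controls, I would look first at the conversion of MTT colour into cell survival. Argon could increase cell number before hypoxia, but its own normoxic plates would share that increase, so it divides out. A shift towards hardier fibroblasts would not cancel, although one hour of gas is unlikely to change a dense, twelve-day culture much.

The controls also cannot show whether hypoxia survivors reduce less dye per cell, and whether argon alters that. This would matter immediately after reoxygenation, but 24 hours allows much of the reversible depression to recover and dying cells to drop out. A ten-minute incubation also makes saturation unlikely.

Finally, fibroblasts tolerate hypoxia well and contribute signal. If they supplied, say, a third of it and were unaffected, a 15-point rescue of myocytes would read as 10 points. That changes the size attributed to myocytes, but neither creates nor reverses protection.

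I would expect the control percentage loss minus the argon percentage loss to track the real effect in direction and approximate size, provided hypoxia causes measurable injury. Report it as preserved viability of the mixed culture, since any myocyte-specific benefit is probably somewhat larger.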